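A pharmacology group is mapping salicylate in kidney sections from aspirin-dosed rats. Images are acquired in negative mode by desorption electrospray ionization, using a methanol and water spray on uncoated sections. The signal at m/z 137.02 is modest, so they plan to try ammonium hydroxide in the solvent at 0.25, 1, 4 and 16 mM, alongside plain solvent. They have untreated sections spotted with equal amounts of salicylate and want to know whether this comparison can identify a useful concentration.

The spacing follows from how the signal arises. Within the linear range, write the intensity as I(c) = k × n × E(c), where k is instrument response, n is the amount spotted, and E is the efficiency of extraction and ionization at additive concentration c. With equal spots and fixed settings, k and n cancel:

R(c) = I(c)/I(0) = E(c)/E(0).

The steps need only be fine enough to follow E. In MALDI with peracetic acid in sprayed norharmane, E tracks crystal size and uniformity, and doubling the best concentration can turn a gain into a loss. That system requires close steps and crystal inspection.

These sections, however, are uncoated and sampled by a liquid spray. There are no matrix crystals for an additive to alter. The response should vary gradually with solvent composition, so the fourfold series is a sensible screen.

Run it as planned, with triplicate spots. Divide each mean intensity by the plain-solvent mean, and take the lowest concentration whose gain matches the best within scatter. If none clearly helps, keep plain solvent.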